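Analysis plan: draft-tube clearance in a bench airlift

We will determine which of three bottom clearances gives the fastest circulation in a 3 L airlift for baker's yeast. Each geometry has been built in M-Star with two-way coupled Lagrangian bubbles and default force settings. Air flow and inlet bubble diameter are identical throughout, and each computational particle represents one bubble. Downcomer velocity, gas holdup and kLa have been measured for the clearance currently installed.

Default force settings can weaken simulated circulation when bubbles are grouped into parcels, because a parcel of N bubbles exerts N^n times one bubble's force and M-Star has used n = 0.5. Here N is 1, so the multiplier is 1 for any exponent. Every bubble delivers its full force, and we will compare the geometries with the settings as they stand.

1. We will run the installed geometry until downcomer velocity and holdup stop drifting, and discard the start-up period.

2. We will average velocity, holdup and kLa over many circulation loops. Uncertainty will come from the means of successive time blocks, each long enough to span the slow swaying of the plume.

3. We will repeat that case at a second grid resolution, paying particular attention to the gap beneath the draft tube. The change will indicate how far resolution affects the answer.

4. We will compare each of the three predictions with its measurement, sampling velocity at the position used on the bench. Any disagreement beyond the combined uncertainty will prompt a review of the geometry, air flow and bubble diameter before we continue.

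5. We will run the other two clearances with the same resolution, liquid volume and fluid properties, applying the same rules for start-up and averaging. In each, we will confirm that gas entering and leaving balances over time.

6. We will rank the clearances by mean downcomer velocity and report holdup and kLa alongside, so that any cost in oxygen transfer is visible. Differences smaller than the sampling or grid uncertainty will be reported as unresolved.

7. We will recommend the fastest design that meets the culture's oxygen demand, install that clearance, and confirm its velocity by measurement.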